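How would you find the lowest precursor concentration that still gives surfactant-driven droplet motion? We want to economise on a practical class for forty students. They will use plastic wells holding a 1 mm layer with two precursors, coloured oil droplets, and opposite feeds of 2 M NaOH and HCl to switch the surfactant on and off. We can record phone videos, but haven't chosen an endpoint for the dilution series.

As you dilute the active ingredient, everything that delivers or triggers it stays at full strength. Any response to that part persists and masquerades as potency. In prime editing, for instance, an enzyme sent to a gene can lower its protein without making any edit, for reasons unknown, so protein loss overstates success.

Your constant part is the acid and base. Choose "the droplets still circulate" as the endpoint, and you could dilute to nothing while believing that the surfactant works.

Those feeds can generate paired vortices in a millimetre of liquid by themselves, possibly through buoyancy. Motion away from the base inlet therefore doesn't demonstrate Marangoni flow, but clustering does depend on surfactant forming.

Include two blanks, each lacking one precursor, with unchanged feeds and depth. Score circulation and clustering separately at every dilution. Take the lowest concentration at which droplets reliably cluster near the base and travel together toward the acid, unlike either blank.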